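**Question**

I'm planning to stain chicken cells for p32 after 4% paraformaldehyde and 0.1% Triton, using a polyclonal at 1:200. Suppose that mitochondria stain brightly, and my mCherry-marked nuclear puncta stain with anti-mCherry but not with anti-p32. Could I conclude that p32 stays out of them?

**Best answer**

Your conclusion would rest on something failing to bind, which also happens when a target is present but inaccessible. Tagged proteins can slip through a nickel purification column, for instance, possibly because their tags are concealed.

Here, hidden p32 would look like exclusion. A p32 antibody can miss nuclear puncta while working elsewhere, though the reason is unsettled, and anti-mCherry says nothing about p32's epitopes.

So no, you first need that same polyclonal to detect p32 known to be in those puncta. Coexpress your marker with GFP-p32 lacking roughly the first 75 residues, which removes the mitochondrial targeting signal. Stain identically, using a far-red secondary. If antibody signal rises with GFP in the puncta, report "no detectable enrichment" of endogenous p32. Otherwise, leave recruitment undetermined.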